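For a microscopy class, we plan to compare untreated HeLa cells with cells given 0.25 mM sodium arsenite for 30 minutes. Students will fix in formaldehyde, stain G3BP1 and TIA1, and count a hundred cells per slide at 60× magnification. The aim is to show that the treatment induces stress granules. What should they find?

A single compound set against a resting control can mislead, because a defect in a response stays hidden until that response is demanded. Splicing inhibitors are an example: they suppress granules, but only stressed cells show it. These two markers can also flatter a compound, since madrasin induces puncta containing both that lack other canonical components.

Those errors need either a hidden decrease or puncta of uncertain identity. Your compound is arsenite, itself the standard challenge and an established inducer of canonical granules. A quiet baseline is just what you need to see that increase.

Run the two slides as planned. Students should find almost no positive cells without treatment and nearly all positive with it, and can call the puncta stress granules.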